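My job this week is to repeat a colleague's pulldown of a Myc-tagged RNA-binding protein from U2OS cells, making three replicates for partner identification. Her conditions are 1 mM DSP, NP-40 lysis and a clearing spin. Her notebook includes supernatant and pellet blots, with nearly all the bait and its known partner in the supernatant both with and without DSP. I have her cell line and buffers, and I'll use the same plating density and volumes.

Do I need to revisit the dose? With baits in large RNA-protein assemblies, as with FMRP, millimolar DSP can drag most of the protein into the pellet, and then I'd work near 10 µM. But her blots already show that this bait and its partner remain soluble at 1 mM, and I'm changing nothing that would affect that.

I'll follow her protocol as written. I need fresh DSP, three independent cultures, and matching cells without the tagged bait, crosslinked the same way. Once I've confirmed bait enrichment, the samples can go out.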